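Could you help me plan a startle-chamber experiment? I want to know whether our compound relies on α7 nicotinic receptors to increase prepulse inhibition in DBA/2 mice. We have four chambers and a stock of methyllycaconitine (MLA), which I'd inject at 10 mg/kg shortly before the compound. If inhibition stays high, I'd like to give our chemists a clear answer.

Most people would run that comparison and dismiss α7 if nothing changed. Yet this dose of MLA, a powerful blocker in vitro, seems from limited data to occupy only a sixth or thereabouts of mouse brain α7 receptors.

Outcomes vary by laboratory, so first test vehicle, a known selective α7 agonist, and agonist plus MLA, using your startle protocol and injection schedule. If the agonist's effect persists, your negative settles nothing. You could instead choose by measured occupancy, checking NS-6740 likewise (nearly full occupancy at 10 mg/kg subcutaneously). Pending verified blockade, tell the chemists that α7 stays in play.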